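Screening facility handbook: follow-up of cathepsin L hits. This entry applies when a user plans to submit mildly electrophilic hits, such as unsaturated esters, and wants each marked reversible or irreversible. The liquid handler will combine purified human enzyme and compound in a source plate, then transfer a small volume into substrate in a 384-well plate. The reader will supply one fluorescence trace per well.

1. Prepare two sealed source plates with 100 nM enzyme and 500 nM compound. Hold one for 1 hour and the other for 12. Keep the second plate even when inhibition levels off early. Some unsaturated esters suppress cathepsin L inside half an hour and release it on dilution at 1 hour, but leave it almost wholly inactive when diluted at 12.

2. Put vehicle wells on each plate. More than a third of the enzyme's activity disappears between the two times without any compound, so sharing the early control would exaggerate lasting inhibition.

3. Add known reversible and irreversible inhibitors to each plate to show how both classes behave at that age. A reversible aldehyde can itself give just a few percent recovery on the late plate.

4. Transfer 0.5 μL into 49.5 μL of 20 μM Cbz-Leu-Arg-AMC at pH 5.5 and 25 °C. The 100-fold dilution and substrate at roughly five times Km discourage rebinding.

5. Inspect the traces for an upward bend, which shows activity returning. Divide each final steady slope by the vehicle slope from the same source plate to obtain recovery.

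6. Refer compounds whose recovery drops, or emerges only on the late plate, for prolonged dialysis and mass spectrometry of a 12-hour sample. A drop with these esters most likely reflects slow formation of a permanent adduct, but reversible binding that tightens would give the same traces.

7. If trying native mass spectrometry, clear away free compound first and include high collision energy. The measurement reports gas-phase stability, and gentle settings can preserve even a reversible adduct.

8. Issue both recoveries with their times. Enter "reversible over 12 hours" for substantial, steady recovery. Complete blockers on both plates need only the short assay in repeat runs. For referred compounds, enter "irreversible" only when the dialysed enzyme remains inactive and retains its adduct, and leave the classification blank while those tests are pending.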